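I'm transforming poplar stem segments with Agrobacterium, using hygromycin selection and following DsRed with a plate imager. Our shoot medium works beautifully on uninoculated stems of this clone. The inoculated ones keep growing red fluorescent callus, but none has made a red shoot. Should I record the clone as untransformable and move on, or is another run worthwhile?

Calling it untransformable would blame the clone for what may be an unsuitable medium. Infected cells under selection can need different hormones from healthy stems. Run inoculated segments on hygromycin, comparing your auxin with another, such as indole-3-acetic acid, because changing dose alone may fail. Try each at 0.1–0.5 mg/L in 0.1 steps across several cytokinin levels. Keep every combination from preculture through shoot formation, then compare independent red shoots per inoculated segment, allowing roughly 150 segments each. Support comes from limited grapevine work, so let your screen set the doses.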